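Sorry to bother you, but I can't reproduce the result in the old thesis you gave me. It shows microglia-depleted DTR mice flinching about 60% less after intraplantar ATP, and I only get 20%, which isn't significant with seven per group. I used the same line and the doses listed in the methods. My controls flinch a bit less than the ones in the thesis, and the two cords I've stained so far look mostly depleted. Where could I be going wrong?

You may be doing nothing wrong. With seven per group, flinch counts are noisy enough that your 20% could be compatible with a much larger effect, and the thesis's 60% may be an overestimate. Compare the confidence intervals first, using the old raw data if possible. If they really disagree, I'd check these in order:

- Depletion may be incomplete or mistimed. Count dorsal horn Iba1 cells in all seven against controls, aiming for at least 80% loss. If it falls short, use fresh toxin and test three days after the last dose, before microglia rebound.
- The test day may differ. In CX3CR1-CreER mice, the toxin also kills dorsal root ganglion macrophages, which can promote pain and recover by about day 3. If the thesis tested on day 1 or 2 and you tested later, its effect may partly reflect their loss. Recovery may vary with dosing, so stain your ganglia too.
- The interval after tamoxifen may differ. A short gap also removes blood monocytes and skin macrophages, which could have enlarged the original effect. Check the notebooks for actual dates, and for sex, since microglial contributions can be greater in males.
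- Your stimulus may be weaker, given the lower control counts. Make ATP fresh, check its pH and salt form, and match the volume and scoring window. Score blind from the moment of injection, because the response is brief.

Once those are checked, confirm in a few controls that your ATP dose gives a solid but submaximal response. Then run one blinded repeat on day 3, sized from your own variance, probably around 15 per group. If you still get 20% with good depletion, trust your result. And it's no bother, so bring the counts along.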